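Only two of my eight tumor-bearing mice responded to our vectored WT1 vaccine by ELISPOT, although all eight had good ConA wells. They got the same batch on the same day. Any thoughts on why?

My best bet is tolerance. WT1 is a self antigen with few good T cell precursors, so responses often straddle the detection limit. ConA only shows that the cells can respond, not that vaccination worked. You may also have harvested early, since some self antigen responses build for weeks after the antiviral peak.

Test leftover cells against a vector peptide. Strong responses in all eight point to weak or slow WT1 priming, while weak responses in the six suggest poor injections or suppression by tumor burden, so compare against tumor size. If the mice are outbred or mixed background, suspect MHC differences first.

Next time, vaccinate earlier, boost with a different vector or peptide plus adjuvant, and include tumor-free mice. Read 7 to 10 days after boosting, using overlapping WT1 peptides and 400,000 cells per well in triplicate. Your vaccine may not give a late rise, but check with a second cohort and vector controls about 30 days after boosting, if tumor growth allows. A week of peptide expansion can reveal responses that remain borderline.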